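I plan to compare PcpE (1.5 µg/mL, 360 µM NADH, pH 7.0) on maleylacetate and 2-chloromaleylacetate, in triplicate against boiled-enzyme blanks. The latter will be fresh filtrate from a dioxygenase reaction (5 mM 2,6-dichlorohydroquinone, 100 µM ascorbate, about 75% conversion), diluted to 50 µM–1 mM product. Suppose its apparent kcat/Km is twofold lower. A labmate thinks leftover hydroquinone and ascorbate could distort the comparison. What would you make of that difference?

At 75% conversion, the filtrate contains about 3.75 mM product and 1.25 mM dichlorohydroquinone. The assays therefore receive roughly 17–330 µM hydroquinone and at most 1–27 µM ascorbate.

The hydroquinone could inhibit PcpE, which a boiled-enzyme blank would not reveal. However, it is diluted along with the substrate, whereas kcat/Km is the slope as substrate approaches zero. A competitive inhibitor at a fixed ratio to substrate lowers apparent kcat and Km by the same factor, leaving their ratio unchanged. Other reversible inhibition also vanishes in that limit. Halving the estimate would require something like strong noncompetitive inhibition or rapid inactivation at the lowest carryover, which is possible but not the likeliest explanation.

The leftovers could also disturb the NADH signal, since hydroquinone oxidation yields a quinone that can consume NADH. That chemistry also occurs in boiled-enzyme blanks containing the same filtrate dilution, so it should largely subtract out. Fresh filtrate limits it further, and micromolar ascorbate absorbs negligibly at 340 nm.

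Finally, the chlorinated substrate can consume two NADH molecules, because its first reduction yields maleylacetate. Initial rates limit this contribution, and it would make the chlorinated substrate look better, so it cannot explain a lower value.

The difference is best read as a real but modest preference for maleylacetate, about twofold in apparent kcat/Km under these conditions. Carryover is unlikely to account for it, although the separate kcat and Km values are more vulnerable. Adding matching hydroquinone and ascorbate to a maleylacetate assay would settle the labmate's concern without purifying the substrate.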